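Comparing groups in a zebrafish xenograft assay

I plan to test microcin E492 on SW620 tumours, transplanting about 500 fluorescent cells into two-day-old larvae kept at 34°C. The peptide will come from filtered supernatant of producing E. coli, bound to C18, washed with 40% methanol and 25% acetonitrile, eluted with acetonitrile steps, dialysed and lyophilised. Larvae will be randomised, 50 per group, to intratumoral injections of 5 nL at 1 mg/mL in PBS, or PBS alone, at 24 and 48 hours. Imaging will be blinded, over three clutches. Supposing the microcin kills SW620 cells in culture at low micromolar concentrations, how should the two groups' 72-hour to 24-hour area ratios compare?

Let's start with the dose. Each injection delivers 5 ng of a roughly 8 kDa peptide, at about 125 µM if the powder is mostly microcin. Even spread through a larva of a few hundred nanolitres, that is roughly 2 µM, and the tumour initially sees much more. We therefore have room for some leakage or aggregation, especially with two doses.

Now let's see what cancels. Both groups receive the same needle injury, volume and temperature, and dividing by the 24-hour area largely removes differences in starting graft size. Fluorescent debris doesn't quite cancel, because more killing leaves more of it, particularly with a membrane dye. That would tend to understate the effect rather than reverse it.

What else does only the treated group receive? Bacterial material, including endotoxin, could survive purification and recruit phagocytes that clear tumour cells. The washes and dialysis reduce contaminants and remove solvent, although they don't guarantee freedom from endotoxin. Larval zebrafish are relatively insensitive to it, however, and we are injecting an active peptide well above its killing concentration. Contaminants could contribute, but are a less likely main cause.

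So we expect a lower 72-hour to 24-hour area ratio with microcin than with PBS. It need not fall below one, since slower growth would also count, and control grafts may themselves shrink. To attribute the whole difference to microcin, we would add an identically processed preparation from a nonproducing strain.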